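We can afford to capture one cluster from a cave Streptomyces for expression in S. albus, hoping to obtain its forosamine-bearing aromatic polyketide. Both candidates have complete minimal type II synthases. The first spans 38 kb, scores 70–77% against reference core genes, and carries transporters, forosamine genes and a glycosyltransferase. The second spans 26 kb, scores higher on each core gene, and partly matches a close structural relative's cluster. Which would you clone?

Consider what each kind of evidence can distinguish. The scores come from genes that nearly any aromatic polyketide pathway needs, and such genes are probably better witnesses to family history than to the finished molecule. A partial database match may reflect those same shared genes. An unrelated cluster can consequently win on both counts. Not every lab finds this, so treat it as something to check.

Your second candidate has only that kind of support, while the first accounts for the sugar. Cloning the second could spend your budget on another compound, and tempt you to conclude that it merely needs a partner.

I would take the first, on the hypothesis that it builds the backbone as well as decorating it. Before paying, use tblastn to confirm that full-length matches to SpnO, SpnN, SpnQ, SpnR and SpnS lie inside your capture boundaries. In the native strain, see which candidate's expression follows production, and check that inactivating its chain length factor abolishes the compound and complementation restores it.

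If that supports the first cluster, express all of it in S. albus, with and without a SARP family activator. A correct cluster can stay silent without one, so an empty extract is no reason to bring back the higher scorer as backbone supplier.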